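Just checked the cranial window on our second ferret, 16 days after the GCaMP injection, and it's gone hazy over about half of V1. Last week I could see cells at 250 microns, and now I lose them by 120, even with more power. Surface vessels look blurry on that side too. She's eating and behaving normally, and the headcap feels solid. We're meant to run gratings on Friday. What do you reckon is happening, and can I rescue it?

My best bet is tissue regrowing under the glass, either dura or a new membrane, which is common in ferrets at this stage. Blurry surface vessels put the problem above the cortex, so it isn't GCaMP expression. Less likely are cloudy fluid under the window or a local infection, which normal behavior doesn't exclude.

Today, clean the glass, check the seal and look under a surgical scope. Regrowth is a whitish sheet spreading from the edge, often with its own fine vessels. Then take a z-stack on each side. Fibrous tissue gives second harmonic signal (460 nm with 920 nm excitation), whereas fluid leaves a dark gap. Yellow material, discharge or inflamed margins need the vet the same day.

Mild inflammatory haze may clear in a week or so, and your vet can advise on anti-inflammatories. An established membrane rarely does. The rescue, if your protocol allows, is to lift the coverslip under anesthesia, peel the membrane and fit a glass plug resting gently on the cortex. Leave anything stuck to the pia.

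I'd run Friday's gratings on the clear half, earlier if possible because regrowth spreads, and repair afterward. Avoid pushing the power, and photograph the vessels daily to track the edge. If Friday is terminal, clear the window at the start of that session.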